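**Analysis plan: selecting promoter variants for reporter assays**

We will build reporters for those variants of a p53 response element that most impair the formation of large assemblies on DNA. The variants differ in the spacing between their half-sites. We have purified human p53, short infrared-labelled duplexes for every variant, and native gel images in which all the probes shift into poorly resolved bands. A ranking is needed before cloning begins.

Because native shifts cannot size these complexes, we will fix binding reactions with 0.025% glutaraldehyde for 20 minutes and run them unheated on SDS gels at 4°C. Short duplexes remain with fixed p53 despite reacting poorly with glutaraldehyde. Scanning the dye before staining protein will therefore show both the size of each assembly and whether it carries DNA. We will divide double-tetramer dye by single-tetramer dye (near 260 kDa) and prioritise the lowest ratios, using nonspecific DNA as the baseline. The retained fraction is unknown, so we will not infer affinities.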